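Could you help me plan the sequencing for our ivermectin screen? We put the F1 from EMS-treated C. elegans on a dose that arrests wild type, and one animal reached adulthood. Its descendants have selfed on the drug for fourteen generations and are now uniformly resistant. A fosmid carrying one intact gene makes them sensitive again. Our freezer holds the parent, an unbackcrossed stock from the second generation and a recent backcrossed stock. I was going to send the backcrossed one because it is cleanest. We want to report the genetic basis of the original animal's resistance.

Send the second-generation stock first. Your founder may have needed two recessive loss-of-function mutations, each in one copy. Continued selection can fix the one that protects when homozygous, leaving the other dispensable. If that partner's homozygotes cannot reproduce, it drains away. Neither uniform resistance nor fosmid rescue excludes this history.

1. Thaw the early stock and save DNA promptly, since further selfing costs you carriers. Without selection or linkage holding the partner, only about 6% of fertile animals carry it after five generations. Sequence this DNA with the parent, and use the recent stock only for comparison.

2. Subtract parental variants and keep both heterozygous and homozygous calls. Do not demand allele fractions near 0.5, because the partner may already be declining. Retain missense, nonsense, splice and frameshift changes, including those in essential genes and those absent from the recent stock.

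3. Map resistance using early animals to shorten the list. Knock down every remaining candidate by RNAi in wild type on ivermectin, and continue after your fosmid gene scores. Partial knockdown can expose an essential gene, but a negative result clears nothing.

4. Recreate the leading allele in the parent and test one copy and two. If heterozygotes match the founder, you have a dominant allele and need no partner. If only homozygotes survive, the founder remains unexplained.

5. In that case, cross in each promising partner allele. Compare double heterozygotes with both single heterozygotes at the screening dose. Score many animals, since survivors may be scarce and sickly. Survival confined to the doubles supports the interaction.

6. Keep lethal or sterile alleles over a balancer, and genotype after each thaw to confirm that they are still there.

The evidence for this kind of loss is limited, and nobody knows how common it is. Base your report on the rebuilt genotypes.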